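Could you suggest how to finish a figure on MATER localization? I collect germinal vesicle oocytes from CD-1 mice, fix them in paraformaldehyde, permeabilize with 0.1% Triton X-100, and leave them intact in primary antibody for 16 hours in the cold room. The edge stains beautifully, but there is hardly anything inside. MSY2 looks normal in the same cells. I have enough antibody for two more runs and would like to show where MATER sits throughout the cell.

Most people would first lengthen the incubation or add Triton. Shorten the procedure instead. In paraformaldehyde-fixed oocytes, lattice proteins like MATER can acquire a false cortical ring as time passes, even overnight without antibody. Detergent will not cure it, and MSY2 is too little affected to warn you.

Do your next run in one day. Give fresh cells 30 minutes in 4% paraformaldehyde, a wash, and 30 minutes in 0.5% Triton. Wash three times, five minutes each, in PBS containing 1% BSA and 0.5% normal serum. Immediately apply primary for one hour at room temperature. Wash, apply secondary likewise, wash, and mount. Pause overnight only after the primary, at 4 °C.

Experience varies between labs, so also leave some cells in buffer overnight before staining them identically. Compare mean cortical divided by mean interior intensity in unsaturated equatorial images, omitting the nucleus. Expect roughly one with prompt staining. A rise after waiting signals the artifact.

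If the edge stays bright, spend your last run on sections before calling MATER cortical.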